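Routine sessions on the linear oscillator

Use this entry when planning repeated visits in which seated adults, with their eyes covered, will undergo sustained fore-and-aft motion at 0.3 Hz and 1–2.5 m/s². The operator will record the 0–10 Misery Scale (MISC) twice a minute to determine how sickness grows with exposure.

1. Cover vomiting during consent, and set out bags and a cleanup kit. Over several visits, around one participant in four has retching or vomiting within 30 seconds of a stopping score of 6, despite its "mild nausea" label.
2. Stay alert when scores hold steady, because a jump can follow.
3. Choose the limit by purpose, staying equipped either way, since earlier stops are unproven. If you need nausea data, use 6. Otherwise, ask about nausea at each rating, and pilot stopping at 4 or 5, or sooner on a yes.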